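Dear colleague,

Block a dendrite's N-type calcium channels, and its calcium signal can rise by a quarter. Those channels activate potassium channels that end the voltage spike, so the spike broadens and admits calcium elsewhere. Removing one component changes those that depend on it.

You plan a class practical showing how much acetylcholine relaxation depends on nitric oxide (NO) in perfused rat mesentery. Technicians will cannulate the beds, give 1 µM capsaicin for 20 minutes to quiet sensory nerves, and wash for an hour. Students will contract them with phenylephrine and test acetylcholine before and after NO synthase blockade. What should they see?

Your preparation likewise removes one component and presumes that its neighbours are unaffected, although coupled pathways respond together. The nerves correspond to the calcium channels, and the endothelium to their potassium partners. Expect blockade to do little, leaving students convinced that NO hardly matters.

Capsaicin will already have released calcitonin gene-related peptide, which in this bed nearly silences stimulated NO production within an hour. The opening acetylcholine response will look healthy because prostanoids have stepped in.

Please drop the capsaicin. If you keep it, add vehicle beds and have students compare the NO component directly, giving 100 nM acetylcholine for one minute in 10 µM indomethacin and 70 mM KCl.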